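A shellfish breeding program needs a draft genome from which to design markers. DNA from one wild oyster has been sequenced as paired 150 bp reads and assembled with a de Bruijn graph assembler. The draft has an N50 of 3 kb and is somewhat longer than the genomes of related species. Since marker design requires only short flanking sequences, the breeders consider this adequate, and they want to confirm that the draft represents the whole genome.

Ample length does not establish completeness. At roughly 1% heterozygosity or more, a diploid assembly can shatter, probably with alleles emerging as separate contigs. It may then grow by about half while losing real sequence. One small parameter change can trigger this.

First estimate haploid size and heterozygosity from the raw reads' k-mer spectrum. Assemble with several settings, including adjacent values. For each assembly, map the reads back, remove duplicates, call variants, and divide SNP count by sequence length. Expected depth is approximately the deduplicated read bases divided by haploid size.

The decisive comparison is with these expectations. Excess length with low heterozygosity and depth indicates expansion, because reads map to their own allele. A shortened region with elevated depth and heterozygosity suggests collapsed copies. Choose a contiguous assembly that matches the k-mer estimates.

Also distrust any draft that shrinks sharply when the minimum contig length rises from 200 bp to 1 kb. Such filtering restores nothing that was lost. These magnitudes rest on limited evidence, so establish which settings fail with your own reads.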